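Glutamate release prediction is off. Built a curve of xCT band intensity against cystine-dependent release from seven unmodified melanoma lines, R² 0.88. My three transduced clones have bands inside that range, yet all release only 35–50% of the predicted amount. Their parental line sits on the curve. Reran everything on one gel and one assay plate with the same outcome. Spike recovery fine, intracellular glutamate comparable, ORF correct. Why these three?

The likeliest explanation is that your clones make more xCT than they can pair with CD98hc (SLC3A2), which it needs to reach the surface. Unmodified lines with high xCT probably have enough partner to match, whereas you raised xCT alone. The blot counts all of it, so your curve would overpredict release in the clones while still fitting their parent.

I'd consider these causes, in order:

- CD98hc is limiting, with LAT1 and other light chains competing for it. Co-expressing SLC3A2 should move the clones towards the curve.
- The construct's protein traffics or works poorly. This mainly applies if it's tagged, which a correct ORF doesn't rule out as a problem. Use untagged xCT or move the tag.
- The parental background can't support higher transport, for example because of how it regulates xCT at the membrane. Transducing a second low-expressing line would test that and give you an alternative host.

Three clones behaving alike argues against insertion effects, and your controls have largely dealt with assay error and glutamate supply.

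The most informative next experiment is surface biotinylation of the clones, their parent and an unmodified line with a similar total band. Blot total and surface fractions for xCT and CD98hc, with a cytosolic protein as a leakage control, then replot release against surface xCT. If the clones fall into line, the problem is delivery, and rescue by SLC3A2 against an empty vector control would establish why. If surface xCT is already comparable, look to the tag or host line.

For a quicker clue, run lysates prepared without reducing agent on a non-reducing gel. The disulfide-linked heterodimer runs at roughly 125 kDa, so excess free xCT near 37 kDa in the clones suggests unpaired protein. Avoid boiling, which can aggregate xCT, and don't rely on CD98 flow cytometry alone, since it also counts the other heterodimers.

Meanwhile, use measured release as the clones' xCT activity and keep the curve for unmodified lines.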